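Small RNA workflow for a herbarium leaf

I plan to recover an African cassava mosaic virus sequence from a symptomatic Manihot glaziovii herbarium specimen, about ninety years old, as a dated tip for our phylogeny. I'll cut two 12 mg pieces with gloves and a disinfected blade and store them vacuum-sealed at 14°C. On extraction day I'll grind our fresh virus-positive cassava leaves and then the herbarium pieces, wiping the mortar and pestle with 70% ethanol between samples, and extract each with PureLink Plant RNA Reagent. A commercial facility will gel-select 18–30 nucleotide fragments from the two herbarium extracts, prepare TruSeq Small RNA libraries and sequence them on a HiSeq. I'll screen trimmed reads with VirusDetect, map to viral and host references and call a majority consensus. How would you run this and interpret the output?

The target begins as a small amount of viral small interfering RNA in 12 mg of old leaf. Such short molecules can survive in dried tissue, and dry, sealed storage at 14°C should add little damage after ninety years. Degradation will reduce yield but need not prevent recovery.

The decisive step is grinding. Fresh infected cassava leaves abundant, intact viral small RNA in the mortar, and 70% ethanol neither destroys nucleic acid nor reliably lifts it from a rough surface. The herbarium tissue then scours that residue off. It is extracted alongside the old RNA, falls within the same 18–30 nucleotide window and is favoured during TruSeq ligation, because it retains the 5′ phosphate and 3′ hydroxyl that many degraded molecules lack. Even a trace could therefore rival or outnumber the authentic viral reads.

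VirusDetect and mapping will accept both populations, and a majority consensus could return the modern virus or a mosaic. Agreement between the two pieces offers no protection, since both passed through the same mortar. A modern sequence assigned a ninety-year-old date would distort the clock, probably lowering the rate and pushing ancestral dates back.

The herbarium pieces should therefore be processed separately, in a space that has not handled the virus or its amplicons, with new disposable grinding tools, fresh reagents and extraction blanks carried through sequencing. Fresh positives should be handled elsewhere and sequenced in a separate run for comparison. Authenticity would be supported by clean blanks, a sequence distinct from the laboratory isolates, and viral reads showing fragmentation and C-to-U damage comparable to the specimen's host reads. If extraction has already followed the stated order, a convincing viral genome may well appear, but it should not be used as a dated tip until reproduced from an untouched piece.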